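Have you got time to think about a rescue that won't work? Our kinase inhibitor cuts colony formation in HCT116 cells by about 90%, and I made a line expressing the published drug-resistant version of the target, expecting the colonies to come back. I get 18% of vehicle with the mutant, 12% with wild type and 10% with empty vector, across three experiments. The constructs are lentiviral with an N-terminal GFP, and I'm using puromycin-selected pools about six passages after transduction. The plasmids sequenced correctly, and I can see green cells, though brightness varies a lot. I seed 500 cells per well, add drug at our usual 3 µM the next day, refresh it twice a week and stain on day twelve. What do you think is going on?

I suspect 3 µM is either overwhelming the mutant's resistance or stopping growth through a second target. In order, I'd consider these causes:

1. The dose is too high. Resistance mutations shift the response curve, and one concentration can miss the shift. Test all three lines from 10 nM to 10 µM in threefold steps in a four-day growth assay, then repeat colonies where the curves separate.
2. Too few cells express enough mutant. Puromycin resistance doesn't guarantee good expression, and your small rescue could come from the brightest cells. Check whether surviving colonies are bright green, and blot for the kinase to compare full-length fusion with endogenous protein. If expression is low, sort matched GFP-positive pools and use them promptly.
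3. The GFP impairs the kinase. If expression is good but activity isn't restored, use an untagged construct or knock in the mutation.

The quickest discriminator is a substrate phosphorylation blot after two hours across that dose range, ideally in sorted cells. If the mutant preserves signaling at 3 µM but colonies still fail, off-target activity is likely. Protection only at lower doses means 3 µM overwhelms it, while none at any dose points to the construct.

If signaling is rescued but growth never is, try a structurally unrelated inhibitor and target knockout. HCT116 cells may not need this kinase.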